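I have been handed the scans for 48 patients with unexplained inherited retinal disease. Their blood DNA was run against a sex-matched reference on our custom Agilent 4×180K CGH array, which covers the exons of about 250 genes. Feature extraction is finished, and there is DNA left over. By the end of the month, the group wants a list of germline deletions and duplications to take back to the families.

A single-exon event here may cover only two or three probes. ADM-2 scores roughly |mean log2 ratio| × √(probe count) / noise, so such events barely pass 6, while long, shallow artifacts pass 8. Choosing 8 could cost me half the real variants for little extra precision.

I'll use threshold 6, with centralization and GC correction on and Fuzzy Zero off, keeping intervals of two or more probes with an absolute mean above 0.3. Then comes the decisive test: at least a third of the probes, and two in a three-probe call, must reach +0.5 or −0.8. Artifacts seldom get that far. Mosaic changes would fail too, so this list won't cover them.

A colleague and I will each inspect every profile, including uncalled genes, and I'll confirm reportable findings by qPCR. I want derivative log ratio spreads of 0.2 or less and will repeat arrays at 0.3 or more.

These cutoffs have had little independent testing. I'll first check that our known small variants survive, and relax the cutoffs if their ratios look compressed.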